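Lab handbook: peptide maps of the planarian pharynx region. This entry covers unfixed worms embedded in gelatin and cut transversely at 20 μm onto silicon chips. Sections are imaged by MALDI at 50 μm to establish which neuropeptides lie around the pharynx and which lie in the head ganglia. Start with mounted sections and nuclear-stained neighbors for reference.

1. Photograph the section so that later damage can be recognized.
2. Remove interfering signals with ice-cold 150 mM ammonium acetate (10 s), then pure isopropanol (30 s).
3. **Immerse it immediately in isopropanol inside the critical point dryer.** Both nitrogen and desiccator drying can crack the anatomy, probably through surface tension in tiny pores.
4. Introduce bone-dry liquid CO₂ slowly (90 s), then normally (30 s). Purge for 4 min, extending this if needed to displace all the alcohol.
5. Exceed 1200 psi and 31 °C for 4 min, which abolishes the liquid–gas interface.
6. Bleed gradually to 550 psi and vent, keeping the chamber warm so that liquid cannot reform.
7. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation. Humidify over 1 ml of 5% acetic acid (85 °C, 225 s) to improve extraction.
8. Check for lost tissue, leftover background and correct ganglion signals, because the method reduces damage without guaranteeing an intact section.

This procedure rests on qualitative evidence. Lipids and small metabolites may wash out and need their own validation.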